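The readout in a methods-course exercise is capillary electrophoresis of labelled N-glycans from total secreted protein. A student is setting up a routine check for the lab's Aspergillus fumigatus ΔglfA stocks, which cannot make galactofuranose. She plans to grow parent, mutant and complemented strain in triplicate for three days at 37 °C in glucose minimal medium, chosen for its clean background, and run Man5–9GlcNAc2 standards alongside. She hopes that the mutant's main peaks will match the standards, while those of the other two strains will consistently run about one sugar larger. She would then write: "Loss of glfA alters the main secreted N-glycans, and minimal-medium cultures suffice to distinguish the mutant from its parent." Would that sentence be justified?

Your student's sentence depends on whether anything besides loss of glfA could produce that pattern. The expected shift makes sense, since GlfA supplies UDP-galactofuranose, and a high-mannose glycan carrying one galactofuranose should run about one sugar larger than its undecorated counterpart.

The cultures could differ in other ways, though. The mutant may grow more slowly, secrete a different mix of proteins or expose its glycans to different amounts of mannosidase over three days. Lower protein yield would change peak heights without moving them. Altered secretion or trimming could change which peaks dominate, but if complementation restores the parental pattern, those changes would still be consequences of losing glfA, which is all she claims.

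The medium might also work against her. Galactofuranose decoration could be sparse in minimal medium, or secreted enzymes could remove it as glucose runs out. Either would make the parent resemble the mutant. That could spoil the hoped-for result, but a consistent difference across triplicates would itself show that these conditions are adequate.

Then there is whether electrophoresis treats both sets of glycans fairly. They share the core at which release and labelling occur, so neither step should strongly favour one strain. Galactofuranose is acid-sensitive, but losing it during labelling would again shrink the difference. Migration drift could move peaks, yet it would show in the standards and would not sort nine cultures by genotype.

What remains is peak identity. A decorated Man5 glycan may run close to plain Man6, so migration alone cannot establish that the extra sugar is galactofuranose. Her sentence does not name the sugar, however, and a displaced series is recognisable even when some peaks overlap. Digestion or mass spectrometry would answer a structural question that this stock check does not ask.

So yes, if the pattern appears consistently and the complemented strain matches the parent, the sentence would be justified for these strains and conditions. She should go ahead as planned.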